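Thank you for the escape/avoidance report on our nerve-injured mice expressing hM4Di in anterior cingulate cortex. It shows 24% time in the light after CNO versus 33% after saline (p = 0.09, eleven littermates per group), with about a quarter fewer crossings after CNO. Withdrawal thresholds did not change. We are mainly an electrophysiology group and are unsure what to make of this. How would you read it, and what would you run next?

I would call it suggestive but inconclusive. Less time in the light with unchanged thresholds fits cingulate inhibition reducing pain's unpleasantness while sparing reflexes. However, the difference is uncertain, and fewer crossings could mean mildly sedated mice simply stayed in the dark, since CNO converts to clozapine.

Check in five-minute bins that saline mice of each sex used shift toward the light. Females may sometimes fail to, diluting a pooled effect, so report any flat sex separately as inconclusive.

Next, compare hM4Di and fluorophore-only injured mice, each with CNO or saline, balanced for sex, and measure open-field locomotion. A specific effect should appear only with hM4Di plus CNO. Your estimate implies roughly 30 per group for the simple comparison, and more for the interaction, so check locomotion first. If CNO slows controls, lower the dose or try deschloroclozapine.

Meanwhile, confirm expression and inhibition in slices. If movement remains a confound, use CNO-conditioned place preference, including shams, because its final test is drug-free.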